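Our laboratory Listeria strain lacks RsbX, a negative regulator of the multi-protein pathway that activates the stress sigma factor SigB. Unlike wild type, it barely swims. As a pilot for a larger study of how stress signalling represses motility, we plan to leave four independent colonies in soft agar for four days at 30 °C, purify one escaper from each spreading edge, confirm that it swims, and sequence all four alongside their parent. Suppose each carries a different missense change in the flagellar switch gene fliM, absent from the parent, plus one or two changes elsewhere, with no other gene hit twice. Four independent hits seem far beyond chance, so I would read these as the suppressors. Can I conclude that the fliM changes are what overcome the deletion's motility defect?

Four different changes from four separate colonies can't reasonably be chance or one pre-existing clone, so I'm happy that fliM was under selection. But selection for what? The escapers have spent four days racing through soft agar and the parent hasn't. That rewards regaining motility, but it also rewards spreading faster once motile, and altering how often the motor switches could do that even in wild type.

So let's think about what needs fixing. Without RsbX, SigB should be overactive, and we'd expect that to reduce flagellar gene expression. It's hard to see how a substitution in a switch protein would restore flagella that are barely being made, though it might help a few remaining motors work better. Meanwhile, breaking rsbT, rsbU, rsbV or sigB itself should lift the repression directly. That's a large target for ordinary loss-of-function mutations, so it would be surprising if all four escapers had missed it.

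And perhaps they haven't. Each has one or two other changes. No other gene is hit twice, but this is a multi-protein pathway, so four hits in four different genes could all be the same solution. Counting by gene would hide that. Each lineage could have lost SigB activity first, started swimming, and then picked up a fliM change that carried it to the edge, exactly where you sample. Confirming that the isolates swim wouldn't distinguish that history from yours, since they carry both changes.

So no, you couldn't yet call the fliM changes the suppressors. My expectation is that they improve spreading after another mutation has restored motility. Run the pilot, but examine the other changes as a group for hits in the SigB pathway or flagellar regulation. Then put one fliM allele alone into the unevolved deletion strain and see whether it swims before building the larger study around that gene.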